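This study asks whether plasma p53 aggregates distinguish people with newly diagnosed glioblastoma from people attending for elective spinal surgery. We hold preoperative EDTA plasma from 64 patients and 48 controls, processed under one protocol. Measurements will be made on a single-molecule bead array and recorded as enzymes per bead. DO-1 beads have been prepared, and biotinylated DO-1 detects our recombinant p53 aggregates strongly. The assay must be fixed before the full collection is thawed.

A quick run with DO-1 on both sides could wrongly suggest that patients barely differ from controls. Control plasma also reads high with that pair, probably because native p53 dimers and tetramers repeat the epitope. Brightness on recombinant aggregates favours this poorer design, so that material will serve only as a positive control.

We will retain DO-1 capture and compare DO-1 detection with biotinylated PAb240, which recognises a site exposed by unfolding. Twelve patients and twelve controls will be tested with each.

For each test, 20 µL plasma will be bath-sonicated in ice water for five minutes, mixed with 80 µL diluent and captured for 30 minutes at 30°C. Detector at 0.3 µg/mL and then 150 pM streptavidin-β-galactosidase will follow for ten minutes each, with washing after every step.

We will adopt the pair that separates the groups by ROC analysis and leaves controls near the blank. We expect this to be the PAb240 pair, despite weaker signals. Because unfolded monomers may contribute, pull-down and super-resolution imaging will check for aggregates. Any cutoff will require independent validation.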